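If a signal survives the removal of its supposed source, what is producing it? In brain slices, some of the current used to measure dopamine release comes from norepinephrine axons acting on the same receptors. Cripple release from dopamine neurons, and that share persists and is mistakenly assigned to them.

On endothelial cells, annexin A2 is trimmed by plasmin and by another protease, probably from serum. The fragments run almost together on a gel, so a plasmin inhibitor can seem to achieve nothing. In each case, two contributors share one readout.

Users bring us a related question.

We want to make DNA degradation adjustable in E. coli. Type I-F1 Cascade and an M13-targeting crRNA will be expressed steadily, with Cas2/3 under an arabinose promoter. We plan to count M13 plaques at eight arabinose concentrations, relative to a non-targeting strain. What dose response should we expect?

Turning down one contributor changes little if another can hold the outcome steady. Cas2/3 is being withdrawn, like plasmin, while Cascade stays, like the second protease. Cascade can block M13 by itself, so expect a curve that may be entirely flat. That would demonstrate neither promoter leakage nor a potent nuclease, since even a dead mutant could give it.

We recommend calibrating by transformation. At each concentration, introduce a multicopy protospacer-and-PAM plasmid and, separately, a non-target plasmid, selecting for all plasmids. Take non-target over target colonies per microgram from at least three independent experiments. Include a strain lacking the Cas2/3 gene, because Cascade partly impedes transformation too, and count only interference above its level.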